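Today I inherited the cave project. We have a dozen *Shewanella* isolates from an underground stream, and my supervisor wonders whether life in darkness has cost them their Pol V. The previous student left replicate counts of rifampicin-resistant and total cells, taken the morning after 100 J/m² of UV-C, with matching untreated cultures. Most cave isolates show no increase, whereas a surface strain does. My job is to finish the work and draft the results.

What else would produce these counts? The cave strains might just die easily. Their mutants would then be lost before plating, and morning totals wouldn't reveal it. The surface strain can't reassure me if it tolerates more UV. Nor would sensitivity itself prove gene loss, since bacteria with several Pol V operons can be sensitive too. For now I'll write "inconclusive; lower doses not tested".

What I need most is gentler exposure. I'll split independent mid-exponential cultures across 0, 2, 5, 10, 20 and 100 J/m², holding medium, density and depth steady and including controls that have and lack Pol V. I'll sample each suspension for survival right away, then leave it overnight in the dark. My measure will be median resistant/viable frequency at each dose over the median at zero, with corrected rank tests.

I'm borrowing this range from sparse work on another genus. If my bottom dose still kills heavily or induces best, I'll step down again. Any statement about Pol V must wait for genetics, ideally deletion and complementation.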